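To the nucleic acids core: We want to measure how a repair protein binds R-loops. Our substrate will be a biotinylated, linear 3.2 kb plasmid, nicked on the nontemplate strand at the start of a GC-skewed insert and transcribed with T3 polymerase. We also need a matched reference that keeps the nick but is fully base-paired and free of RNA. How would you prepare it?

The tempting route is to make the reference by undoing the substrate. But taking away whatever separated two partners reunites them only if both are still available, and a strand with a free end can meanwhile pair with itself.

Your nick supplies that end. The displaced strand often peels off and folds, apparently through ordinary hairpins, and then reanneals slowly or never. Digesting the RNA with RNase H can therefore leave a flap beside roughly 100–200 nucleotides of exposed template. If your protein binds forks or single strands, it would bind this supposed duplex too, and you would underestimate its preference for R-loops.

We would split one nicked batch and take half through a mock transcription without polymerase. Use that half as your reference, since its strands have never been separated by RNA.

If you also want an RNase H-treated sample, don't assume that it is duplex. We would test an aliquot of the substrate with RNase H and S1 nuclease together, beside each enzyme alone, at an S1 dose that barely cuts the mock sample. Expect RNase H to increase cleavage. A discrete fragment ending at the nick, with a smear of downstream pieces, would indicate that removing the RNA opens a gap.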